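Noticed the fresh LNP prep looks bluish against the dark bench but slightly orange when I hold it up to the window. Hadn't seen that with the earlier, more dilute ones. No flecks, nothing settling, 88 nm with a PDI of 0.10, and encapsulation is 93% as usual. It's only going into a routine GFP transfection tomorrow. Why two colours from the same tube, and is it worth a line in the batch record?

Both colours come from normal light scattering, often called the Tyndall effect, and your prep sounds fine. Particles this small scatter blue light much more strongly than red. Against the dark bench you see the blue light scattered towards you, while against the window you see the light that got through, which has lost some blue and looks orange. It's the same reason the sky is blue and sunsets are red.

The earlier preps were simply too dilute to remove enough blue for you to notice. At 88 nm, with a PDI of 0.10, your usual encapsulation and nothing settling, there's no reason for extra tests. Store it as usual, invert it gently tomorrow and dose by DNA mass, allowing for the higher concentration.

It is worth one line as a normal appearance observation, such as "Opalescent, bluish in scattered light and faintly orange in transmitted light, with no visible particles or sediment." Put the concentration beside it so that the next person can compare like with like.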